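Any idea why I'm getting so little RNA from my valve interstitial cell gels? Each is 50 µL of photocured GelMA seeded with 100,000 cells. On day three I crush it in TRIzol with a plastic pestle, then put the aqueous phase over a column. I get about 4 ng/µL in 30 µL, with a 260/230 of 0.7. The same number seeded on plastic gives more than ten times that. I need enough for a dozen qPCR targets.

Most likely the pestle isn't releasing the cells. GelMA breaks into rubbery pieces that trap RNA, so digest it first. Rinse in PBS, mince, and shake in 1 to 2 mg/mL collagenase II at 37 °C until dissolved, usually 20 to 45 minutes. Pellet at 300 g for five minutes, wash cold, and lyse in 1 mL TRIzol. Treat plastic controls similarly, since digestion can shift expression. For fast-changing transcripts, bead mill frozen gels in TRIzol instead.

You may also have fewer cells than you think, since some die during encapsulation while those on plastic multiply. Count the released cells and run live/dead on a spare gel. Plenty of live cells points to extraction, while poor survival calls for a shorter cure. Quiescent cells also contain less RNA, so pool two or three gels if yield stays low.

The 260/230 probably reflects a little guanidine carryover, exaggerated at this concentration. Check that you add an equal volume of 70% ethanol before loading, then include an extra wash and dry spin. Elute in 15 µL from a micro column and measure by Qubit.

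Your existing 120 ng may already be enough. Reverse transcribing 80 ng gives about 2 ng per well for twelve targets in triplicate, so try a reference gene and your scarcest target first.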